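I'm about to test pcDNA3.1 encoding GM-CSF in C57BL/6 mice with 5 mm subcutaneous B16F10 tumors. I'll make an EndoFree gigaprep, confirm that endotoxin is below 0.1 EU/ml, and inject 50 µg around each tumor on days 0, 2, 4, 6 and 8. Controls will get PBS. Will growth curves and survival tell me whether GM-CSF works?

You need an empty-vector group first. With your kit, dose and model, pcDNA3.1 slows tumors without an insert, even when it passes that endotoxin limit. It doesn't significantly extend survival, so look for this background in the growth curves.

Put both plasmids through Triton X-114 extraction, after which empty vector has very little activity. Keep all solutions endotoxin-free.

Equilibrate the detergent three times against ten volumes of pH 8.0 TE (six hours at 4°C, overnight at 37°C), retaining the lower layer. To DNA at 0.8 mg/ml in TE, add pH 5.2 sodium acetate to 0.3 M. Vortex in 0.03 volumes of detergent, ice for 15 minutes, warm at 37°C for ten, and spin for two at 400 × g at room temperature. Take the upper phase and extract it twice more. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, dissolve in TE and dilute in PBS.

Run PBS, extracted vector and extracted construct, and make construct versus vector your primary test.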